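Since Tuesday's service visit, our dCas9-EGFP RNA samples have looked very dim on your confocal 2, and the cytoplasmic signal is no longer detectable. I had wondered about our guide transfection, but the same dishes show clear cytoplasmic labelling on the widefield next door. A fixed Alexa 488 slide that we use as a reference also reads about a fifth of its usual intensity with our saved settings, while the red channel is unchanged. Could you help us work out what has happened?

This points to a fault in the green excitation or detection path on confocal 2, most likely reduced 488 nm power at the sample after the service. Your reference slide and widefield images effectively clear the transfection, and a fivefold loss could easily hide a weak cytoplasmic signal.

The quickest test is for us to measure 488 nm power at the objective and compare it with any pre-service record, using the red excitation line as a control. If it is low, the likely causes are poor fibre coupling or a changed AOTF or laser power calibration, which the engineer should correct. If it is an argon laser, we should first check that it wasn't left in standby or at reduced tube current.

If power is normal, the next suspect is the detection configuration, because saved settings can load differently after a software or hardware change. We would compare the metadata from an old image with a new one, checking the dichroic, emission window, detector, gain and pinhole, then build a fresh green configuration. If that restores the signal, your settings just need resaving.

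After that, we would open the pinhole fully on your slide. Some brightening is normal, but recovery towards the old performance, far exceeding the change in red, suggests misalignment in the green path. If that shows nothing, sending green emission to another detector will reveal whether the usual one is at fault. Alignment and detector problems both need a return visit.

Please bring the slide, one pre-service raw image of it and one from this week. The checks should take under an hour, and those files will also support the callout. Meanwhile, use the widefield or another confocal for live dishes, and avoid compensating with higher laser settings, since a detection fault would mean extra bleaching. Keep green intensities recorded since Tuesday out of quantitative comparisons, and re-image the slide after the repair to set a new baseline.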